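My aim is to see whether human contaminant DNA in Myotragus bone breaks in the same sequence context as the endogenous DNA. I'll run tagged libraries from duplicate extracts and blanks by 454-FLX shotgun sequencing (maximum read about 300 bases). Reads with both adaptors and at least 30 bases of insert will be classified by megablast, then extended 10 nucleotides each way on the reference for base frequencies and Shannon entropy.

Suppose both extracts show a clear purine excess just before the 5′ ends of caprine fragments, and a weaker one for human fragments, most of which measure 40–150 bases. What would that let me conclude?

I'd start with what the position means. End repair fills in 5′ overhangs and trims 3′ overhangs, so the 5′ ends largely preserve the original breaks. A purine just outside that end is what I'd expect if a base was lost by depurination and the backbone then broke at the abasic site.

Could requiring both adaptors distort the comparison? It discards inserts longer than roughly 250 bases, and recent contaminant DNA could be long. For that cutoff to shape the observed distribution, though, I'd expect plenty of human reads running up to the limit. Most are 40–150 bases, well below it, and the same filter applies to both classes. It also has no direct preference for a base outside the insert. A separate population of very long human molecules could go unseen, but that wouldn't create a purine excess among the short ones.

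I also wonder whether the weaker human signal could come from conserved caprine reads misassigned as human. To produce, say, half the caprine excess, roughly half the human set would have to be misassigned. That is unlikely if reads are compared against both ruminant and human references and ambiguous hits are dropped. Confirming the excess in longer, unambiguously human reads would be easy.

So, provided the blanks contribute few human reads, I'd conclude that the recovered human contaminant DNA breaks in qualitatively the same context as the endogenous DNA, preferentially just after purines. That is consistent with depurination contributing to both, and accounting for a smaller share of the human breaks. Younger contamination or a mixture of degraded and fresher molecules could explain the difference, but I couldn't date the contamination from it. It also means that short length and a purine excess alone cannot authenticate a sequence as endogenous.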